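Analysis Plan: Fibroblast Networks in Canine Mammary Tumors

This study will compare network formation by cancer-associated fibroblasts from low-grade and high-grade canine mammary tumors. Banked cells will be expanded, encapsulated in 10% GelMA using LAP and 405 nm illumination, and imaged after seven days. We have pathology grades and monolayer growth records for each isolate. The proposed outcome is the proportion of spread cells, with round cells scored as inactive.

Pretreat the fibroblasts with 5 mM neutralized N-acetylcysteine for two hours at 37 °C, wash three times in PBS, then harvest and encapsulate promptly. Light-activated LAP can kill fragile stromal cells even at modest doses, so scoring roundness as inactivity could count death as biology. Preloading offers partial protection, while washing preserves gelation. The approach comes from pancreatic stellate cells and is unproven in these fibroblasts, so first pilot both grades with and without it. Use live/dead staining, score spreading among living cells only, and report survival separately.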